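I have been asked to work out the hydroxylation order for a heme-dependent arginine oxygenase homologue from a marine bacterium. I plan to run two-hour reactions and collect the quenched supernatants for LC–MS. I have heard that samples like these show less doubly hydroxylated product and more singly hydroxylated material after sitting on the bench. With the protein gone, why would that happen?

Most likely, Nδ,Nω-dihydroxyarginine reverts to monohydroxyarginine unaided. In such supernatants it vanishes within a week at room temperature while the total monohydroxy signal climbs, so I should expect that with my homologue and check. I will measure sealed, protein-free aliquots at once, at two hours and at a week, using an internal standard and separating the isomers' signals by MS/MS. Any isomer that gains enough in two hours to explain its fresh level, while the dihydroxy signal drops, goes into my scheme as a likely breakdown product.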